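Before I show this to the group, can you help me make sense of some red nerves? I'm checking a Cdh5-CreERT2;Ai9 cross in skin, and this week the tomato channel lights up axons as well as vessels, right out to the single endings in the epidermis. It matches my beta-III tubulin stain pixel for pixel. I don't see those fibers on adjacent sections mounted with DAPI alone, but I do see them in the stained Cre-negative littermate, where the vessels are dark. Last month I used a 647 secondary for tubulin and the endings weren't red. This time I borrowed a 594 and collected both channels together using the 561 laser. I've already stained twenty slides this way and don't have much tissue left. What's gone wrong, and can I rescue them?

Your red nerves are almost certainly the 594 secondary. The 561 laser excites both it and tdTomato, and their emissions overlap heavily. Your controls agree: the fibers appear without Cre and vanish without staining, so they aren't evidence of neuronal recombination.

The slides are probably usable, and I'd try these in order:

1. Reimage on a spectral confocal and unmix. Collect roughly 570 to 700 nm in 10 nm bins, avoiding saturation. Your DAPI-only section provides the pure tomato reference, and the stained Cre-negative provides pure 594.
2. Without spectral detection, scan sequentially. Collect tomato at about 570 to 590 nm, and tubulin at 620 to 670 nm, ideally using a 594 laser. Some tomato may remain in the tubulin channel, so measure and subtract it using those same controls.
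3. If separation is still poor, soak off one coverslip in PBS and add the 647 secondary, repeating the primary if the signal is weak. This identifies nerves cleanly, but the 594 remains, so keep the narrow tomato window. Avoid stripping or heat retrieval, which can destroy tomato fluorescence.

You've succeeded when the Cre-negative shows no fibers in the tomato channel. In Cre-positive skin, a red sheath may remain around thicker nerve bundles even after good separation, because this driver also labels perineurial cells. Keep the slides cold and dark meanwhile, and use 647 on the remaining tissue. For the group, show the two controls beside last month's image.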